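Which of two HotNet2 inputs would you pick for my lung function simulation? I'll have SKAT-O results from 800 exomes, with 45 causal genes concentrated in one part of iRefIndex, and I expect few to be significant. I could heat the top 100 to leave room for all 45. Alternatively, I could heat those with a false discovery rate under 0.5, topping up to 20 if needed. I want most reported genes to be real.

Pick the second. Although 100 places leave room for every causal gene, heating that many makes the majority of reported genes false. With the shorter list and a cohort your size, precision can be around 90%, assuming the best edge threshold. You will miss some causal genes, but the output will be cleaner than SKAT-O's top ranks. Take everything below a false discovery rate of 0.5, or the 20 smallest p-values if fewer qualify, then give those genes −log p heat and leave all the others at zero.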